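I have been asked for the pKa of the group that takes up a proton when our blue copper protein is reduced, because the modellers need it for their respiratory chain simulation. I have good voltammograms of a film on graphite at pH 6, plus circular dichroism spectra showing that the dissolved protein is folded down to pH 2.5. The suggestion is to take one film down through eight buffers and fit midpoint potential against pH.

First I must establish which pH values this protein survives on graphite. Solution spectra cannot tell me, because acid can irreversibly inactivate an adsorbed protein, probably by altering its structure on the surface. Fitting the remnant waves could give the modellers a false pKa. I will secure the pH 6 data, then take a fresh film to each lower pH and back. Recovery is final divided by initial baseline-subtracted peak area, compared with a control given identical swaps at pH 6. Only pH values that recover like the control enter my fit. If those miss the transition, I will report the pKa as undetermined.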